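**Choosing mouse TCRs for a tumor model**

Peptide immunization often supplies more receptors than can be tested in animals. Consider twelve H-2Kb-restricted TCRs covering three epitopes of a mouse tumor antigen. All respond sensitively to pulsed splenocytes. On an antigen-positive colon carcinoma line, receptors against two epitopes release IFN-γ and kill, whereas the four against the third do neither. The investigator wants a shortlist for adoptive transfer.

The four failures share an epitope, and nothing shows that this carcinoma presents enough of it. Pulsing skips processing, while the successful receptors vouch only for their own epitopes. Limited antigen and modest avidity could conceal useful TCRs, and cell background might contribute. Selection therefore requires targets that vary in both expression and origin.

1. Assemble the carcinoma, a derivative expressing much more full-length antigen, and an unrelated H-2Kb-positive line, such as fibroblasts, given the same construct. Check that the encoded epitopes match the immunizing peptides. Provide antigen-negative versions of both backgrounds.
2. Titrate TCR-positive effectors from 1:1 to 1:50 relative to targets. Measure IFN-γ and viability, adjusting the duration to the growth of each line.
3. Judge each combination of target and epitope separately. It becomes informative when any TCR against that epitope responds antigen-specifically. If none does, try both higher expression and another background.
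4. Eliminate a nonresponder only on an informative combination. Also eliminate receptors that react to antigen-negative cells.
5. Rank the remainder within each epitope. Because CD8 peptide titrations may barely differ, test purified, transduced CD4 cells for coreceptor independence. Rely on function, as multimer staining can overrate or underrate a receptor.
6. Confirm finalists on freshly isolated cells from the tumor to be treated. A transfectant shows only that the epitope can be processed, and a useful receptor may still be unsuitable for a particular tumor.

The evidence behind this precaution is limited to one human T-cell epitope from hepatitis B virus, and the cause is unsettled. To examine it in a mouse system, vary antigen expression within one line, then compare the two backgrounds using the same construct at similar antigen and H-2Kb levels.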